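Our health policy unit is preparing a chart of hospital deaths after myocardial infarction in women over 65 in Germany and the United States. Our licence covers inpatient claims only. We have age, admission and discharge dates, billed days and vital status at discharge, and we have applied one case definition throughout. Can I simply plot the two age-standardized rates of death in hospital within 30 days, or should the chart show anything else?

Add a second pair of bars with all same-day stays removed in both countries. A woman who dies in the emergency room usually enters German inpatient claims, but in America she may generate only an outpatient bill. Your planned chart would flatter the United States. Since you cannot recover those records, start both populations after the arrival day.

Flag stays whose admission and discharge dates are identical. Avoid billed days, which may round zero up to one. If N0 is the number flagged and D0 the deaths among them, calculate (D − D0)/(N − N0), where D and N are your original deaths and cases. Same-day survivors must go too. Use the same age standard and transfer rules for both pairs of bars.

You may lose around a quarter of the deaths, so explain in the caption that the new rates understate absolute mortality and omit deaths that early care might influence. Overnight stays shorter than 24 hours also escape the filter. Any remaining difference is insufficient to show that one country treats women better.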